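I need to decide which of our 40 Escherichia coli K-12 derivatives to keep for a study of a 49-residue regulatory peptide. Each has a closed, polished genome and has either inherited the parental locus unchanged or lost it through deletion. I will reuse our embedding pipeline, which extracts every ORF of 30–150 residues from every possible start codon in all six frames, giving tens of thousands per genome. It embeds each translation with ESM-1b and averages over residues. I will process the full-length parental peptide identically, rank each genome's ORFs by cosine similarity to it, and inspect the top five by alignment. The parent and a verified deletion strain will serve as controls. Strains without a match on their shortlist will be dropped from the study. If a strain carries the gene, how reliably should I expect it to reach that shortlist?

The locus is either unchanged or deleted, so I am never asking the model to recognize a diverged relative. A carrier encodes exactly the 49 residues of my query. That length sits inside the extraction window, and because I take every possible start in all six frames, the correct ORF should appear as its own entry even if an upstream start also yields a longer version. The same sequence through the same model and averaging gives the same vector, so its cosine similarity should be 1, apart from rounding.

Could anything push it out of the top five? Averaging discards much of the positional detail, and short unrelated ORFs of similar composition may score high. That would worry me in a search for distant homologs, but here tens of thousands of competitors still cannot beat the maximum. Versions of the gene from neighboring start codons may come close, yet they should fall just below the exact copy and would point to the same locus anyway. Five different sequences tying with it within rounding error is not a realistic prospect.

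The true entry could also go missing before ranking. A sequencing frameshift or a contig break would do that, but closed, polished genomes make both very unlikely. An alternative start codon translated as valine in one place and methionine in another would lower the score, but I am processing the query identically, and the parent control would expose a mismatch that all carriers share.

In the other direction, every deletion strain will still return five hits, perhaps with impressive scores. The alignment settles those, since a carrier must show all 49 residues matching, which neither a similar composition nor a remnant of a partial deletion will supply. The verified deletion strain will show me what that background looks like.

I therefore expect the gene to reach the shortlist in essentially every carrier, and to rank first. I am very confident of that, because it follows from sequence identity and hardly depends on how well ESM-1b understands small peptides. I will run the pipeline as planned and drop the strains without a match.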